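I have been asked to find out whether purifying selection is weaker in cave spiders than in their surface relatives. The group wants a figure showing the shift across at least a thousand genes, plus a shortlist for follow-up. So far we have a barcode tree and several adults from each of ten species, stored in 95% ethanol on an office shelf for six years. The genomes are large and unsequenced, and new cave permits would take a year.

I should sequence RNA from the shelved animals first. The selection tests need many coding alignments, which genomic shotgun reads would supply inefficiently and in pieces. Despite years in strong ethanol, spiders can give roughly 90% BUSCO recovery and thousands of shared single-copy genes. I will keep vouchers, grind whole bodies over liquid nitrogen, extract with TRIzol and glycogen, and sequence amplified cDNA from the best extracts. Assembled orthologs then feed the cave-versus-surface dN/dS models. Since I cannot predict how many extracts will fail, I will pilot a few, including the oldest.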